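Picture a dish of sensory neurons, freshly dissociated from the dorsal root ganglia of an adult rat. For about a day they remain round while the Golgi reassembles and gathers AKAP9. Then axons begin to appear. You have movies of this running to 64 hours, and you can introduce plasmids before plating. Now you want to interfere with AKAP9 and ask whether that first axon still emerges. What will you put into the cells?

A dying neuron grows no axon, so failure to sprout is informative only in healthy cells. That rules out the Golgi-displacing AKAP9 fragment here. It is fine for a look at 24–36 hours, but it costs too much viability for a long movie. Instead, deliver fluorescently marked CRISPR against AKAP9 before plating. You might expect it to be too slow, yet protein falls by 48 hours and initiation stays blocked through 64. The depletion evidence is slim, so stain for yourselves. Then count initiation among living, marked, initially axonless neurons, checking survival against controls.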